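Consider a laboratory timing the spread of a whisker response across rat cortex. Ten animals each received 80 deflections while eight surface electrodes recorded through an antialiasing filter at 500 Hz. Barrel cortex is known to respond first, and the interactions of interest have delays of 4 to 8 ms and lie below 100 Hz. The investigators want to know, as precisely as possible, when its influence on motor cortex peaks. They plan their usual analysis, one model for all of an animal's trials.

The important detail is the sampling rate of 500 Hz. A General Linear Kalman Filter fitted jointly to all trials can overfit at rates of 1000 Hz and above with adaptation constants near 0.02, because it updates many lagged coefficients very rapidly. Such recordings call for fitting trials separately. Here the rate is already low, few lags are needed, and the interactions are known to be slow enough to capture. Separate fits would also delay the peak being timed. The planned joint fit is appropriate.

1. Align each animal's epochs to the deflection.

2. Multiply the longest delay by the sampling rate to obtain the order. Here, 0.008 s × 500 Hz gives four lags.

3. Set both adaptation constants, which govern noise covariance updating and coefficient drift, between 0.02 and 0.05. Run one filter through all of that animal's trials together.

4. From the lag-r coefficient matrices A_r, compute A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/500).

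5. Calculate squared partial directed coherence from channel j to channel k as |A_kj|² / Σ_m |A_km|². Average it over the band of interest and read off when the connection from barrel to motor cortex peaks.

6. Check the network, since a close fit to the voltages never guarantees correct connections. Sum each channel's outflow to the others. At the barrel electrode's peak, subtract the runner-up's outflow from its own, and bootstrap that difference across animals. The 95% interval should lie above zero.

7. Confirm that the latency is physiologically plausible and that motor cortex receives more influence than control electrodes equally far from the source.

8. Repeat with neighboring orders and constants. The recommended values have been tested on little data, so report how far the peak moves along with its estimated time.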